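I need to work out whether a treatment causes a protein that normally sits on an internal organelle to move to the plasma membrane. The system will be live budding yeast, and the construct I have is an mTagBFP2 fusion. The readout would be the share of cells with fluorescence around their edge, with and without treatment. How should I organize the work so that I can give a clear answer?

The most important thing is to make a matched GFP fusion and see whether the treatment moves it on several separate days. Many mTagBFP2 fusions to organelle proteins can show a plasma membrane ring in live yeast, and one construct can have it in one experiment and lack it in the next. A single treated and untreated pair could show me apparent movement when the treatment did nothing.

I will therefore replace only the fluorescent protein. The promoter, linker, terminus and copy number must stay the same, or I will not know which change accounts for a difference.

Next, I will image the blue and green versions side by side, each treated and untreated, with fixed settings for each channel. I will repeat all four samples on several days and write down the fraction of cells with rings for each day separately. Nobody knows what makes the ring come and go, so one clean day will not clear the blue construct.

I also need the untagged parent. The tag is probably what brings these fusions to the membrane, but blue background from the wall, medium or mounting could produce a ring too. I will grow the parent each time so that I can image it in a session where rings actually appear, with the same treatment, medium, mounting and blue-channel settings. A clean parent would suggest that the ring depends on the construct, which still would not show real movement.

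The ring is known in mid-log cells in synthetic glucose medium at 30 °C. If I use another medium or my treatment stresses the cells, these same samples will let me check for it there.

Then I will decide. If the parent has the same ring, I will treat it as background. If only the blue fusion has it, I will report a probable tag artifact. I will claim relocalization only if the GFP fusion also shows more surface signal in treated than in untreated cells, day after day.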